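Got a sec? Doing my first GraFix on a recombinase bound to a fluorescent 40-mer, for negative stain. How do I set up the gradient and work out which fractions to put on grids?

I'd start with 10 to 30% glycerol in HEPES buffer, at a salt concentration your complex tolerates. Avoid Tris, which consumes glutaraldehyde.

- Add 0.15% fresh glutaraldehyde to the heavy solution only, form a 4 mL gradient with a mixer, and chill.
- Load 100 to 200 pmol of complex in about 100 µL. Try 35,000 rpm for 16 hours at 4 °C in an SW60 for 200 to 400 kDa, shortening for larger assemblies.
- Collect 200 µL fractions and quench with 80 mM glycine.
- Read fluorescence, comparing with parallel unfixed and DNA-only gradients. Check the faster-sedimenting peak by cold SDS-PAGE, unheated, for one crosslinked species. Short duplexes can stay with fixed protein in SDS, so scan for fluorescence before staining. Retention is uncertain for your recombinase, so if the band lacks dye, check on a native gel.

Grid that peak and its neighbours separately, avoiding bottom aggregates. Remove glycerol by desalting or several on-grid washes before applying 2% uranyl formate.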